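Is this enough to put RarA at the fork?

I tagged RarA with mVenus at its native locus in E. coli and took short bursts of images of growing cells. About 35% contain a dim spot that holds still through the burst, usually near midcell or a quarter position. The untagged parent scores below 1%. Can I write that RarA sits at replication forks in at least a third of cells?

Not yet. Untagged cells reveal only autofluorescence and noise. Unfused fluorescent protein can itself give stationary spots at those positions in roughly 30% of cells. Delete the rarA coding sequence from your fusion, keeping mVenus under the same transcription and translation signals, and score that strain identically. Only a reproducible excess over it suggests binding. Then check that the excess disappears in non-growing, washed stationary-phase cells, and establish your detection limit with replisome subunits of known copy number. Labs differ on this background, so measure it on your own microscope.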